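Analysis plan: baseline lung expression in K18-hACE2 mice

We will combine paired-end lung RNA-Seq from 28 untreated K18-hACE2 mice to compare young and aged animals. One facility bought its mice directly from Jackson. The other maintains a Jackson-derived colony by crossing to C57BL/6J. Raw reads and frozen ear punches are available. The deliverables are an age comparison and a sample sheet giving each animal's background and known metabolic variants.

Nnt status will be measured in every mouse, including direct purchases. K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has intact Nnt. Copying the C57BL/6J deletion from the paperwork could mislabel a whole shipment, and backcrossed colonies can remain mixed.

1. Extract retained exon 2 and deleted exon 9 from a full-length transcript, confirming that the latter lies within the deletion.
2. Count raw read pairs with exact 31-base matches to each using BBDuk, once per pair. Gene totals are unsuitable because the deleted allele is transcribed.
3. Score clear support for both as carrier, ample exon 2 alone as homozygous deletion, and sparse support for both as unknown.
4. Accept a zero only when exon 2 count × the exon 9/exon 2 ratio in similarly prepared carriers × 0.5 comfortably exceeds five.
5. Resolve borderline calls and zygosity by PCR for both alleles.

The sheet will list genotype separately from supplier and breeding history. Carriers will not be labeled pure C57BL/6J. We will tabulate genotype against facility and age, fitting it as a covariate if it varies independently and reporting confounding otherwise.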